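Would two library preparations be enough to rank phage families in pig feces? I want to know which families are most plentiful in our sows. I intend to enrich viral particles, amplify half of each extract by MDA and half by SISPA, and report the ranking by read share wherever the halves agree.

No, because they could agree and both be skewed. In enriched human stool, either can return roughly 90% Microviridae reads. That rests on a handful of donors, varies by lab and isn't established for pigs, so test your material. Pick one Microviridae phage and one dsDNA phage present in your sows. Quantify both with several short qPCR amplicons each, in the original extract and in each product, and divide the Microviridae copies by the dsDNA phage copies. If either amplification pushes that ratio up, rank the families from unamplified material.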